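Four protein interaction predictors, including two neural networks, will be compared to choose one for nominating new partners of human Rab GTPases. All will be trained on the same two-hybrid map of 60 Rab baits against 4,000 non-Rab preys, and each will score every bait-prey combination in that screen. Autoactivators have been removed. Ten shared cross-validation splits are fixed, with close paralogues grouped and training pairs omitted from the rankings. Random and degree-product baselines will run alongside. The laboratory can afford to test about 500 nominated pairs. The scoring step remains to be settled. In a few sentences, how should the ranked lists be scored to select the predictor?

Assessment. The score should reflect how the chosen predictor will be used. The screen contains 240,000 combinations, and 500 tests cover about 0.2 per cent of them. Because interactions are rare, the area under the ROC curve mostly describes the ordering of pairs that will never reach the bench. The area under the precision-recall curve is more relevant, but still credits recovery far beyond the budget. Precision at the top of the list measures the expected return directly, provided the depth is scaled to the held-out set, which means about 50 pairs for a split holding a tenth of the screen.

False negatives could distort that measure, since two-hybrid assays miss many Rab partners, including some that depend on nucleotide state or membrane context. However, all four predictors face the same labels from a systematic screen, so absolute precision will probably be understated without an evident advantage to any one method. Leakage between close relatives, such as the Rab5 isoforms, is already addressed by grouping paralogues and omitting training pairs.

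Promiscuity deserves more thought. Removing autoactivators leaves genuine broad Rab binders, and a model could score well by nominating those preys repeatedly. Averaging precision within baits would not prevent this, because the same preys could head every list, and it would impose an equal allocation that the laboratory has not requested. The degree-product baseline already shows how much popularity alone achieves. A correct new pairing with a broad binder also remains a valid discovery, so no further penalty is warranted.

Each predictor will therefore be scored by precision in the top 0.2 per cent of held-out pairs, pooled across baits and averaged over the ten splits. The highest mean will decide, provided the paired differences show a consistent advantage over the degree-product baseline computed from training data. Confidence that this suits the decision is high, although the resulting precision may not carry over numerically to pairs outside the screen.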